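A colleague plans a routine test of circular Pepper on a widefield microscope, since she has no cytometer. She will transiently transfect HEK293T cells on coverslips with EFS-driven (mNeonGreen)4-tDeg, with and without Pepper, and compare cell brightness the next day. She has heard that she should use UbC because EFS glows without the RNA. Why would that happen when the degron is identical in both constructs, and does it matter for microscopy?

It matters just as much, because the fluorescence is in the cells whichever instrument reads it. In transiently transfected HEK293T cells, the EFS reporter is bright without Pepper and activates only about twofold. The UbC reporter is nearly dark and activates roughly tenfold. Her paired design is sound, but her promoter will give her two sets of green coverslips.

The tDeg tag sends unbound protein to the proteasome, and EFS produces considerably more reporter mRNA than UbC does. How that extra expression becomes background is unsettled. Protein may be made faster than the cell can destroy it. Alternatively, a constant fraction may always survive and become visible at high expression, while limited Pepper caps the activated signal. In that second case, more Pepper could restore some contrast. UbC helps under either explanation, so she need not distinguish them.

She should switch to UbC, seed 1 × 10^5 cells per 14 mm coverslip a day ahead, and transfect with and without Pepper. After changing the medium at 5 h, she should wait 24 h and image both sets at the same exposure.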